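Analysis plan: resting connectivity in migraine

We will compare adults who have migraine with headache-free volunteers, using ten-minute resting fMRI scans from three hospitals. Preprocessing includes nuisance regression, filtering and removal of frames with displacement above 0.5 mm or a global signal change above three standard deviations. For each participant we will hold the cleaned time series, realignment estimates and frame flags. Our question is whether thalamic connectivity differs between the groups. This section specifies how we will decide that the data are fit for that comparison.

We will test connectivity against mean displacement over retained frames, the number of scrubbed frames and the proportion retained. Displacement alone is insufficient because a heavily scrubbed participant can have ordinary remaining motion but noisy or biased connectivity. With equal scan lengths, the two data-loss tests will be equivalent.

Within each hospital, we will correlate each measure across participants with every connection among 1,000 fixed random grey matter voxels (QC-FC analysis). Permuting the measure will supply a null distribution. Observed and null densities must share over 95% of their area for every measure, a conventional cutoff.

Any failure will prompt a review of denoising and individual scans. We will exclude corrupted images, unfixable normalisation failures, retention below Q1 − 3 × IQR and motion above Q3 + 3 × IQR, using our sample's quartiles and interquartile range. If retesting still fails, we will remove the lowest-retention participants singly until all checks pass, changing the denoising instead if many would be needed.

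These decisions will precede the migraine comparison. We will report all overlaps before and after exclusions.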